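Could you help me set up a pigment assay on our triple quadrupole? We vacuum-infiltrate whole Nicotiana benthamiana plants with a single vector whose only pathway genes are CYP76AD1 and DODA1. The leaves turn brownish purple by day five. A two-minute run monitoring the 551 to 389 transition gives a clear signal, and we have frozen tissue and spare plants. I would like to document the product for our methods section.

Your leading candidate is gomphrenin I, the 6-O-glucoside of betanidin. Your vector leaves sugar attachment to the plant, whose enzymes probably favor that position over the 5-position that gives betanin. Both pigments, along with isobetanin, give m/z 551, lose glucose to give 389 and absorb near 538 nm. Your transition therefore detects all three, and the identification has to come from chromatography.

1. Get standards of both gomphrenin I and betanin. This matters most. You can isolate the former from Gomphrena globosa flowers and locate betanin and isobetanin with beetroot extract.
2. Prepare uninfiltrated plants and plants that also receive a betanidin or cyclo-DOPA 5-O-glucosyltransferase. Collect several leaves on several days, since proportions vary.
3. Grind the tissue frozen and extract on ice with 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid.
4. Replace the short run with a C18 separation, initially 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Adjust it until the standards resolve.
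5. Keep your transition and add m/z 389.1 for betanidin, which may be too unstable to detect. A 389 signal underneath a 551 peak is probably a fragment. Follow vulgaxanthin I at m/z 340.1, and at 470 nm if you have an absorbance detector.
6. Match retention times, then spike separate aliquots with each standard. The right one enlarges your peak without splitting it. The three-gene plants should contain betanin and essentially no gomphrenin I.

Expect considerably less pigment than the full pathway gives, and do not discard yellow-orange extracts, which can still contain gomphrenin I. The evidence for this product is thin and the host enzyme is unidentified, so let your spikes decide what you write. If you need betanin itself, add the 5-O-glucosyltransferase to your vector.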